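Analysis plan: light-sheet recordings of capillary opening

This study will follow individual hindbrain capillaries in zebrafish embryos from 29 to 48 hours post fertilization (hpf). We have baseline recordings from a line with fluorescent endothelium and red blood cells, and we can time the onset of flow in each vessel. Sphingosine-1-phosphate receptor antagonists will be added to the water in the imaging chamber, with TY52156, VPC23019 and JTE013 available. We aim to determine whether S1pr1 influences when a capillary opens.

Each drug's target will be assigned by overexpression rescue before any recording is interpreted. Grouping by mammalian target could misattribute every arm. TY52156, nominally an S1PR3 antagonist, acts selectively on zebrafish S1pr1 at 100 µM. VPC23019, nominally an S1PR1 and S1PR3 antagonist, appears to block S1pr1, S1pr2, S1pr3a and S1pr5a at 50 µM. JTE013 at 50 µM is not expected to rescue S1pr2 overexpression, despite its S1PR2 label.

1. We will check receptor expression in the imaged capillaries, expecting s1pr1 and s1pr5a with very little s1pr2 or s1pr3b.
2. Separate groups of one-cell embryos will receive mRNA for s1pr1 (150–300 pg), s1pr2 (20 pg), s1pr3a (300 pg) or s1pr5a (300 pg). Amounts will be adjusted until phenotypes are reproducible. Receptors without a scorable phenotype will be reported as untested.
3. Every group will be divided among vehicle and the three antagonists, at the concentrations above, from 5.5 to 24 hpf.
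4. We will divide affected embryos by embryos scored and compare each drug with vehicle. A drug and dose will qualify as selective only if they lower this fraction for S1pr1 alone.
5. Activity in the chamber will be checked with the Wnt inhibitor IWR-1 at 20 µM from 29 to 48 hpf. This should leave roughly a quarter of capillaries perfused, and adding TY52156 or VPC23019 should rescue lumen formation. Normal vessels under antagonist alone will not count as drug failure.
6. Exposure will end at 48 hpf, because VPC23019 causes brain bleeding when given from 48 to 72 hpf.
7. Any effect attributed to S1pr1 will be checked by transient CRISPR knockout.

The expected assignments rest on limited rescue evidence without binding measurements. Our conclusions will therefore cover only zebrafish and the receptors and conditions we test.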